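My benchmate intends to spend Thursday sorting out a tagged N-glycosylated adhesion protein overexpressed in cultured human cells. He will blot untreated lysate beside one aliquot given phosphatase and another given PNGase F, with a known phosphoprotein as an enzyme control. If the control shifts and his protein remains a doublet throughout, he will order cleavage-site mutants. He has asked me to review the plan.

None of his tubes receives both enzymes. An N-glycoprotein overexpressed in human cells can keep its doublet through each single digest and lose it in the combined one, so his lanes cannot exclude phosphorylation. The control shows nothing about activity on his own protein.

He should add an aliquot treated with PNGase F and then phosphatase, matching denaturation and buffers throughout. Merging in that lane alone would suggest phosphate. I recommend that he hold the mutant order and load this fourth sample beside the PNGase F lane on Thursday.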